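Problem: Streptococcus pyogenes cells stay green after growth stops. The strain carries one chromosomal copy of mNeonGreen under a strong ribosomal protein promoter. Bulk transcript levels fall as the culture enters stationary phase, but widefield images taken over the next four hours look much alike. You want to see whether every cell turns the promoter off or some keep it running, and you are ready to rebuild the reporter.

Untagged mNeonGreen lingers for many hours, so it needs an ssrA degradation tag. Use the LDD ending. ASV, the usual compromise in E. coli, leaves single-copy mNeonGreen almost invisible by widefield in S. pyogenes, and the native tag leaves it undetectable. LDD is often treated as non-degradable, but here it keeps cells visible and gives a half-life of roughly three hours. Decay rates predict brightness poorly, so choose by visibility first, then take the mildest tag that decays enough.

1. Encode codon-optimized mNeonGreen, then the full S. pyogenes ssrA tag with its last three residues changed to LDD, then a stop.
2. Build untagged and promoterless controls at the same integration site, since location affects expression.
3. Grow cells in RPMI-based defined medium to limit autofluorescence. Start with a 100× objective and exposures near 300 ms. Proceed only if growing cells clearly outshine the promoterless control.
4. If the strain is susceptible, block translation in exponential phase with 100 µg/mL spectinomycin, alongside a water control. Subtract background and calculate k = −ln(F(t)/F(0))/t, where F is fluorescence and t is time since the block. The half-life is ln(2)/k.
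5. Image during growth, at arrest and hourly afterward. If synthesis stops fully and decay keeps the same rate, expect to lose about a fifth by one hour and half by three. Cells should dim without going dark.
6. Repeat the block at arrest, and compare treated and untreated single-cell distributions before attributing bright cells to continued expression.

This guidance rests on one strain, promoter and fluorophore, with brightness judged qualitatively and decay measured in bulk under antibiotic. Natural arrest may give different rates, so keep both calibrations. LDD cannot resolve differences of minutes.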